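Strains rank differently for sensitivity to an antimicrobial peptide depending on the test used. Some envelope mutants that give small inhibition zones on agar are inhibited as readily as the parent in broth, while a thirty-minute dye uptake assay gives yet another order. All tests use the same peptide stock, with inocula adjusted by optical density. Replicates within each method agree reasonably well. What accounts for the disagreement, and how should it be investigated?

Most likely the three tests measure different things. Zone size depends on diffusion and growth rate as well as sensitivity, broth MIC reflects overnight outgrowth of any survivors, and dye uptake reports early permeabilisation, which need not be lethal. I'd provisionally trust broth for growth inhibition and use viable counts to arbitrate on killing. Growth can overstate or understate a mutant's early membrane response, so validate any resistant control in each assay at the dose and duration you use.

The main causes, likeliest first, are these:

- Agar distorts the comparison. Cationic peptides bind its charged groups and diffuse poorly, and mucoid or vesicle-shedding mutants can trap more peptide on a plate. Try radial diffusion in 1% low-EEO agarose, or spot about 10,000 cells on agarose plates containing twofold peptide dilutions. If the mutants then match the parent, the small zones were an assay effect.
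- Envelope mutations change dye behaviour. Baseline permeability and efflux both affect the signal, and NPN reports on the outer membrane, whereas propidium iodide and SYTOX require inner membrane damage. Scale each strain between its own untreated and fully permeabilised controls.
- Equal OD doesn't mean equal cell numbers. Capsule, shape and clumping alter the relationship, and dye assays often use a hundred times more cells than MIC tests, leaving less peptide per cell. Calibrate CFU against OD for each strain.
- The conditions differ. Salt, magnesium, calcium and growth phase all change peptide activity, so match them wherever possible.
- Some mutants may be leaky. If your peptide needs an LPS sugar to bind, a precursor-supply mutant such as galU may keep enough to permeabilise almost normally while looking partly resistant by growth. This depends on the peptide, so compare it with the matching transferase deletion (waaG for galU in E. coli) and examine its LPS on a gel.

The quickest test is to take the parent and two or three discordant mutants, grow them to mid-log, and measure dye uptake and survival from the same suspensions in one medium. Use 0.5, 1, 2 and 4 times the parental MIC, and plate at 0, 10, 30 and 120 minutes and 24 hours, diluting immediately to limit carryover. Use polypropylene, because peptides stick to polystyrene.

Dye uptake without killing suggests repairable damage or a dye artefact. Different early killing with equal MICs points to kinetics or regrowth, although twofold dilutions can also hide small differences, so try finer steps. If a mutant remains resistant only on solid medium, complement it and examine capsule production, as that may be a real surface-growth phenotype.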